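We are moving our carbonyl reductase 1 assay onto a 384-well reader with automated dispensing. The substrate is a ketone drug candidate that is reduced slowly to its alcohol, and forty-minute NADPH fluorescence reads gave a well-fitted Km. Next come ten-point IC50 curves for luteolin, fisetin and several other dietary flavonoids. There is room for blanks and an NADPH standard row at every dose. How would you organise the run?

Organise it as an endpoint plate for LC-MS, and give those standard rows to the authentic alcohol.

These flavonoids absorb the light that excites NADPH. Once they also suppress your slow reaction, background signal loss in a blank can exceed the whole decline in its partner well. The software will report a negative rate, and no standard row can reverse that sign. A well-fitted Km without flavonoids offers no protection.

Use a pilot plate to find how long alcohol formation stays linear. Then dispense triplicate dose series with substrate slightly below Km, alongside DMSO-matched controls and no-enzyme wells containing flavonoid. Stop with cold acetonitrile containing an internal standard, matching the dispensing order so that every well gets equal time. Centrifuge and inject, making sure that ketone and alcohol separate, blanks lack alcohol, and the flavonoids do not distort its response. Fit each IC50 from product as a percentage of control.

Support for this advice comes from a different enzyme and inhibitor, so include inhibited wells on the pilot and compare both readouts.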